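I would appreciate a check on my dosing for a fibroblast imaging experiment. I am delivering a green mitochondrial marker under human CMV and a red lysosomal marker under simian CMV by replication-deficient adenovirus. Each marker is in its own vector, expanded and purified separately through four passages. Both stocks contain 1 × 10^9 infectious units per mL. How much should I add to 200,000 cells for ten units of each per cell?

You can dose from your titres. Human and simian CMV cause trouble when they sit in tandem in one adenoviral genome, where recombination during growth can delete the gene between them. Your separately grown vectors each carry one cassette, so neither marker lies between related promoters.

Each dose is 200,000 × 10, or two million infectious units, which is 2 µL of each stock. Dilute first for accurate pipetting, add both to the well, and image cells showing both colours. Adjust the ratio if one marker is too bright.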